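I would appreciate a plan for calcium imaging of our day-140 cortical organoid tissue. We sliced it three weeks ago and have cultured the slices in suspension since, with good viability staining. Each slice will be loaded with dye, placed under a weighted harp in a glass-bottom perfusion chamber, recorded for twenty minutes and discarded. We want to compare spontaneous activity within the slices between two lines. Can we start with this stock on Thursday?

Yes, use the slices you have. Weeks in suspension are a concern when tissue must anchor itself to coated glass for outgrowth, which calls for cutting and plating in a single session. Your harp holds the slice mechanically, and you are recording cells inside it. Cutting a new batch would add fresh injury without helping this measurement.

On Thursday, load both lines with the same dye concentration for the same time, then wash and allow an equal rest. Move each slice with a wide-bore pipette and lower the harp gently. Perfuse with warm, oxygenated recording solution and let the preparation settle.

Take a short test movie first. If the image drifts, reseat the harp or reduce the flow. Select healthy regions at similar depths, alternate between lines through the day, and keep illumination constant. Finish each recording with a high-potassium challenge to check that quiet cells can respond.

Correct any residual motion, express fluorescence changes relative to baseline, and summarise event rates by parent organoid, because slices from the same organoid are not independent replicates.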